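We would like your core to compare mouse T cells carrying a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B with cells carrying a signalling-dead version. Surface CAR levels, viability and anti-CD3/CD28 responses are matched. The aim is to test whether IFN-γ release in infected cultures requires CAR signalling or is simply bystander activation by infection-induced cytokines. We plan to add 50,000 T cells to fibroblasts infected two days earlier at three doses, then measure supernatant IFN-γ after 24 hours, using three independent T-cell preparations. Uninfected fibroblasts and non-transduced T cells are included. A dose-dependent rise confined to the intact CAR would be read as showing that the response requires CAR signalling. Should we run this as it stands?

The assay gives me the IFN-γ accumulated in the well over 24 hours, whatever triggered it. Fibroblasts aren't a meaningful source, so I need to consider what could make the two T-cell populations release different amounts.

Infection-induced cytokines could stimulate T cells directly, but the signalling-dead and non-transduced cells meet the same infected cultures and should respond too. The same goes for recognition through endogenous T-cell receptors. Binding to glycoprotein B might hold T cells close to a cytokine source, but the dead receptor should tether equally well at matched surface levels.

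Could the control be silent because its cells are unfit? Matched viability and anti-CD3/CD28 responses answer that. Could the intact CAR be firing without a target? That would appear on uninfected fibroblasts. Tonic signalling might also shift cytokine sensitivity, but with equally responsive control cells I'd expect a bystander effect to produce some rise in them as well. A rise confined to the intact CAR would still depend on its signalling domain, which is the stated claim.

I also wonder whether a real response could be missed. Glycoprotein B is a late protein, but days two to three of infection allow time for it to reach the surface. Viral downregulation of MHC doesn't hide it from a CAR. The highest dose might destroy targets or suppress T cells, but there are two lower doses, and those effects would flatten the curve without creating a selective rise. Viral resistance to killing isn't an obstacle either, because cytokine release doesn't require target death.

Three independent preparations guard against a batch peculiarity, and I'm left with no alternative that would produce the proposed pattern without CAR signalling. I would run it as it stands.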